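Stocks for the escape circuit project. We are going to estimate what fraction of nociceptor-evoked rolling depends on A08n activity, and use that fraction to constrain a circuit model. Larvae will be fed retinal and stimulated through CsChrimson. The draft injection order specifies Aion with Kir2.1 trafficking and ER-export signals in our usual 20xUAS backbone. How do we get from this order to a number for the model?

1. **Change the order to 5xUAS.** Using pUAST-attB at attP2 works. This level silences, whereas the 20xUAS version in A08n weakens the response before activation and would distort the baseline of your fraction.
2. **Rear larvae in darkness at 25 °C.** Supply the chromophore as 5 mM all-trans-retinal in yeast paste. Test about 96 hours after egg laying, handling under dim red light.
3. **Compare unactivated larvae with driver-only and effector-only controls.** A drop under blue light cannot show that the starting response was normal.
4. **Resolve any mismatch, beginning with light.** Block stray light, apply 595 nm light at 7 mW/cm² and retest, since channels might have opened accidentally. Improve shielding if rolling returns. Otherwise, try reducing expression and recheck.
5. **Record before opening, after opening and after closing.** Open with about 30 seconds of 460 nm light at 0.08 mW/cm² to spare CsChrimson, and allow 30 dark seconds between steps for its recovery.
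6. **Calculate the fraction.** With baselines matched and recovery confirmed, give the model 1 − (rolling probability after opening ÷ rolling probability before opening).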